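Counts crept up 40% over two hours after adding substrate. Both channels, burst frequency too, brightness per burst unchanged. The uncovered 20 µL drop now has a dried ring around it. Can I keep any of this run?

Yes, probably the early part. The dried ring and extra bursts at unchanged brightness point to evaporation. A 40% rise implies that the drop shrank from 20 to about 14 µL, concentrating substrate and salts along with the protein.

1. Split the run into five- or ten-minute blocks, recalculating background for each.

2. Keep the blocks where burst frequency is within about 5 to 10% of its starting value. If the rise was steady, that is roughly the first 15 to 30 minutes.

3. Compare early and late FRET histograms. If positions, widths and populations agree, the later data can support a qualitative description of the states, provided you report the drift and check for coincident molecules.

4. If they differ, leave the later data out, since reaction progress and changing concentrations are confounded. Either way, I would not extract kinetics from the full two hours or treat late blocks as having the nominal substrate concentration.

For the repeat, use 50 to 100 µL in a sealed, passivated chamber, or enclose the drop with a silicone gasket and a second coverslip. If you need access for additions, use a lid with wet tissue inside. Run a control without substrate for the same duration, and a flat burst rate will confirm the fix.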